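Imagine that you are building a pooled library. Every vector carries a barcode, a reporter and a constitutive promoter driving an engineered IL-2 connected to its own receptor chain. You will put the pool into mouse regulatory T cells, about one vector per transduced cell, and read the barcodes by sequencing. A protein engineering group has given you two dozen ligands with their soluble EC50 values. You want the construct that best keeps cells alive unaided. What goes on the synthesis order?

Most people order the most potent few, or just one, reasoning that a tether saturates anything. Either shortcut may discard the winner. Proximity promotes binding without guaranteeing that the receptor stays around, and a potent fusion can sit near the starved baseline while a weak one keeps working. Early receptor disposal might explain that, but it remains a hypothesis.

So order the whole affinity range, especially the selective ligands that look hopeless. Expect a weak one to lead, but hold that loosely. The evidence is sparse, weaker need not always be better, and human cells would need a fresh screen.

Give each ligand several linkers that bridge the modeled gap, say 15–26 residues for 41 Å. Include glycine-serine and CD25-derived types, because ligands have different preferences.

Now remove cytokine, with fed and starved controls beside the pool. For each barcode, multiply its share of reads by the culture's reporter-positive fraction. Divide the day-five value by the day-one value. That enrichment is what you rank on.

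Next, retest leaders and interesting failures in separate wells. Read phospho-STAT5 at 15–18 hours after transduction and near day three, and look at the untransduced cells too, since a pool conceals who is feeding whom. Demand Bcl-2 and dye dilution as confirmation. One good signaling snapshot is not enough.

What about the losers? Resist raising affinity until you have looked. If signal rose and fell, and Socs2 and Cish came on, suspect feedback. If it never rose and those genes stayed off although the transgene was transcribed, suspect an earlier block. Measure surface against total fusion protein, because your reporter measures neither.

Last, make sure your winner still responds to native IL-2 and its gamma-chain relatives. Then restrict it to the regulatory lineage, perhaps through Foxp3 knock-in, because the same support can make self-reactive conventional T cells more harmful.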